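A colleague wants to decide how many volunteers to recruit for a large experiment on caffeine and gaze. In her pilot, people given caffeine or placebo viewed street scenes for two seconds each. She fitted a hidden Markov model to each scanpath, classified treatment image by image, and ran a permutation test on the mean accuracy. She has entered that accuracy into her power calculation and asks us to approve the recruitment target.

The target should wait, because the pilot accuracy reflects one random initialization of the models. Refitting short scanpaths can shift it by a few points, which may be the whole margin over chance. Her permutation test held the fits constant, so it gives no warning of this.

She should fix ten or more seeds in advance and rerun everything under each, with the same state count and ordering. She should begin with one principal component and estimate scaling, components and classifier inside training folds. Each run needs about 2,000 shuffles of treatment among volunteers. With balanced groups, shuffled accuracy well above 50% calls for a search for leakage before any planning continues.

Her revision should tabulate mean and median accuracy, empirical chance and p for all seeds, and show what that whole range implies for recruitment. Using the best seed would risk an underpowered experiment. If only some seeds are significant, the pilot effect is fragile, and she should check whether fixation counts or durations offer a firmer basis.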